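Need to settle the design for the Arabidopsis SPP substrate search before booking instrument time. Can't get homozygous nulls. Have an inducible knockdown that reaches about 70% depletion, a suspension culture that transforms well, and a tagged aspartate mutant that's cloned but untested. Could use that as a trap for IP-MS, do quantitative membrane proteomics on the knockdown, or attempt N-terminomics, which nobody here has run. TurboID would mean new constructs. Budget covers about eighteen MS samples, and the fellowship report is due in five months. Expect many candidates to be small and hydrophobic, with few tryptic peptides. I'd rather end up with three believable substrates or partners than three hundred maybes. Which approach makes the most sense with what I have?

I'd use the trap for IP-MS, since enrichment helps with peptide-poor proteins. Your knockdown may retain enough activity to hide substrates, and N-terminomics or TurboID is risky in five months.

Spend month one checking expression, ER localization and recovery from microsomes in 1% digitonin. Run two pilots comparing trypsin and chymotrypsin, using SP3 cleanup. Then run four replicates each of trap, tagged wild type and an unrelated ER membrane bait, leaving four spare. If the trap fails, switch to induced versus uninduced knockdown membranes.

Keep reproducible single-peptide hits. Trap-enriched proteins suggest substrates, while those recovered with both SPP baits suggest partners. Keep hits specific to wild type too, since some partners may need the catalytic aspartates to bind. Reserve two months to test your best five as tagged constructs by reciprocal IP and coexpression with wild-type or mutant SPP.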